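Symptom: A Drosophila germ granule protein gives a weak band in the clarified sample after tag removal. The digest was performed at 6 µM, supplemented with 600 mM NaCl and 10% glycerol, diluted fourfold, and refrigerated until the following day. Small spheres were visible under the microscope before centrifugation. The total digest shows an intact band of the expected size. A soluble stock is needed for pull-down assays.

Spheres that survive both salt and glycerol suggest condensates like those of yeast Edc3 and Pat1, which assemble at submicromolar levels and need arginine to disperse. Dilution to 1.5 µM may not help, and overnight aging raises the arginine requirement.

Start again from tagged stock. Titrate pH-adjusted arginine from 0 to 750 mM within the first hour of condensation. Spin, and select the smallest amount at which the supernatant band nearly matches an equal unspun volume. Maintain it thereafter. Evidence covers few proteins, so verify both solubility and partner binding for yours.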